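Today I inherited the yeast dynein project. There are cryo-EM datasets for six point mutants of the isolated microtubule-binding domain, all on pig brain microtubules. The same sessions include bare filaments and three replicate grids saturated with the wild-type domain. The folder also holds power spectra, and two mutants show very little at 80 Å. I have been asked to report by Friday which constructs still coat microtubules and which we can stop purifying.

I could cross off those two, but would that be a decision about binding? This domain binds once per tubulin dimer, so its layer line scales roughly as f² × exp(−4π²σ²/80²), with f the occupancy and σ the root-mean-square axial displacement in ångströms. A mutation could change either. At σ = 15 Å, a complete coat loses about three quarters of its signal. Dividing by the 40 Å line won't undo that. I need to measure how much material sits outside the wall.

First I'll confirm that the controls share the mutants' imaging conditions. Then I'll look through the micrographs for shaggy edges, which would hint at a disordered coat. I'll exclude damaged filaments and note how often they occur.

The main job is to align and sum segments in real space. I mustn't favor ones that look decorated, or I'll inflate coverage. After comparing the sums with both controls, I'll average each along its axis and scale to the tubulin wall, matching protofilament number and defocus. I'll integrate the outer density, M, across a band broad enough for smeared domains. Peak height would penalize wobble all over again. My score is C = (M − M_bare)/(M_saturated − M_bare).

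Separately, I'll compare the 80 Å lines in the summed power spectra with the controls. The spread of C across the saturated grids will set my cutoff, and bootstrapping over micrographs will give uncertainties. High density with a strong line means an ordered coat. High density with a weak line means a disordered coat, which passes, although it may reconstruct poorly. Only low density makes a construct a candidate for dropping.

The evidence behind this approach is thin and comes from kinesin, and very mobile domains could escape my averages. I'll validate C on the controls and check conflicts and doubtful rejections by co-sedimentation under the grid conditions, including a spin without microtubules.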